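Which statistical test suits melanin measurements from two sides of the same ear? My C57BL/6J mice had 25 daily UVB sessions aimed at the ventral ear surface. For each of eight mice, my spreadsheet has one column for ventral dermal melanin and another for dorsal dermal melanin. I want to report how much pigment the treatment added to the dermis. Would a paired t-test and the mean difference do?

That test only tells you whether the sides differ. With repeated UVB, the dermis facing away from the lamp can drop below its normal melanin level while the combined amount barely changes, so your difference would count that loss as added pigment. Get matched sham-irradiated mice and process their ears with yours. Using melanin area per millimeter of ear, compare ventral with sham ventral, dorsal with sham dorsal, and total with sham total. Only a higher total supports net addition. The dorsal comparison also checks the drop, which has limited evidence behind it.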